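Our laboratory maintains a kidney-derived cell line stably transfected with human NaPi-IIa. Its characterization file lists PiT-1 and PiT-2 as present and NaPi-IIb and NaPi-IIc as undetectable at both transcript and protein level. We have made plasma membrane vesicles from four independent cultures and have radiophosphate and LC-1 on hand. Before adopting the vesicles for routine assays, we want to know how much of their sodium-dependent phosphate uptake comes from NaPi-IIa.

Sensitivity to LC-1 overstates NaPi-IIa when a membrane also carries active NaPi-IIb or NaPi-IIc, because the compound inhibits all three. That is why vesicles from human kidney tissue call for a selective inhibitor such as BAY-767 as well. In this line, NaPi-IIa is the only SLC34 transporter present. The ordinary comparison of vehicle with LC-1 therefore answers our question, and we will proceed as follows.

1. We will record a short time course at 25°C and pH 7.4 and choose an incubation within its linear portion. Ten seconds is a starting point, though the expression level may require another interval.
2. We will test LC-1 between 1 nM and its solubility limit of 100 µM, then select a concentration on the plateau. This will be done in the vesicles themselves, since potency in intact cells may not carry over.
3. Each batch will be divided between vehicle and LC-1. Both portions will be measured three times in NaCl medium and three times in KCl medium, with DMSO fixed at 1%.
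4. Mean uptake in KCl will be deducted from mean uptake in NaCl, yielding V for vehicle and P for LC-1.
5. The NaPi-IIa percentage will be 100 × (V − P)/V. The background from other sodium-dependent carriers will be 100 × P/V.
6. We will accept a batch if LC-1 leaves both phosphate uptake in KCl and sodium-driven leucine uptake unchanged. This guards against leaky vesicles or a collapsed sodium gradient.
7. We will report all four batch values with their mean and standard deviation, treating the culture as the unit of replication.

If inhibition is still increasing at 100 µM, the NaPi-IIa percentage will be given as a lower bound. The resistant portion will be described as non-SLC34 uptake, since detecting PiT proteins does not prove that they carry it.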